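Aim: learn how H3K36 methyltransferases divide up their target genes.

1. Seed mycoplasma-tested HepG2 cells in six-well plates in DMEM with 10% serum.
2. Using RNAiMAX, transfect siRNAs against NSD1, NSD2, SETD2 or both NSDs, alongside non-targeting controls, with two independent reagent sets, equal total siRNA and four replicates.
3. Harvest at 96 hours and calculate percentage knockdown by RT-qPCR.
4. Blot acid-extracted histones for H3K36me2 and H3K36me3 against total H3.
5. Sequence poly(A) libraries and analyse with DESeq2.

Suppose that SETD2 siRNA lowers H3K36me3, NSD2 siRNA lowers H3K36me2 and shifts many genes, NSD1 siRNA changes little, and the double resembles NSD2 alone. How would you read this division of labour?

The pattern invites a simple model in which NSD2 supplies dimethylation, SETD2 supplies trimethylation and NSD1 is dispensable. The positive results fit the known enzyme chemistry. Off-target effects are unlikely if both reagent sets agree, and total H3 controls for histone loading. Equal total siRNA could mean a lower dose against each target in the double, but its resemblance to NSD2 alone suggests that NSD2 depletion remained effective.

Ninety-six hours might be too short for a histone mark to decline, but the NSD2 and SETD2 results show that loss is detectable within this window. That interval also allows secondary responses, so the shifted genes are NSD2-responsive without necessarily being direct targets.

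The weak point is the NSD1 negative. Percentage knockdown is relative to the starting transcript level and says nothing about how much enzyme was present. An impressive reduction could occur in cells that make little functional NSD1, leaving almost nothing to lose. Alternatively, a stable protein could persist at a sufficient level despite losing most of its mRNA. Either would make NSD1 siRNA look inert and the double resemble NSD2 alone. The double therefore offers no independent evidence against redundancy. Control RNA-seq counts can indicate baseline expression, but cannot establish protein loss.

Bulk blots also average across the genome. NSD1 could maintain H3K36me2 at a limited set of regions with little effect on the total signal or on short-term expression.

The reading I would adopt, with fair confidence, is that NSD2 sustains much of the H3K36me2 and SETD2 much of the H3K36me3 in these HepG2 cells, while the role of NSD1 remains unresolved. The one precaution is to blot NSD1 with a validated antibody in control, single and double knockdowns, beside a known expressing line. Clear expression followed by strong depletion would support a minor role here, although it would still not show how the enzymes divide their direct targets.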